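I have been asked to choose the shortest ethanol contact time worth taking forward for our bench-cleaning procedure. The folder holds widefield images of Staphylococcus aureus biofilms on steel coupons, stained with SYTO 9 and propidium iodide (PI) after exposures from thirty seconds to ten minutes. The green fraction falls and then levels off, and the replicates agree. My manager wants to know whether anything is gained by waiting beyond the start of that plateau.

First I must look at the plateau's green cells with enough resolution to separate rim from interior. SYTO 9 also binds the perimeter, and PI does not replace it there. A damaged cell that has apparently lost its nucleic acids stays PI-negative and keeps a green ring, which widefield blurs into a dot. Killing could therefore continue while my curve stays flat, and every replicate would share the error.

I will image each exposure, plus untreated and killed controls, by structured illumination. In separate channels I will count PI-free green interiors (I), red interiors (R) and hollow rings (H), then replot I/(I+R+H). The old curve is too high by a factor of 1+H/I, which may change with time.

Until then, green gives maximum survival and red gives minimum damage among imaged cells. Even that fails if red shells around green interiors, suggesting extracellular nucleic acids, are common. The ring evidence is qualitative and labs disagree, so I need to see it on our coupons. I will choose a time once colony counts support it.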